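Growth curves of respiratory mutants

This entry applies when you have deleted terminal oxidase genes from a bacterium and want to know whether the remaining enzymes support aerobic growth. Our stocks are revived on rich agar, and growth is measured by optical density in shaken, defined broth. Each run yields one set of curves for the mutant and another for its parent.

Growth in broth can depend on the inoculum's previous medium. Bordetella bronchiseptica with only the Cta1 oxidase fails in Stainer-Scholte broth straight from Bordet-Gengou agar, yet grows almost normally after Stainer-Scholte agar. Evidence beyond that strain is lacking, so test yours.

1. Restreak mutant and parent on your broth solidified with 1.5% agar, so that nutrition changes before format.
2. Inoculate broth at equal density from both agars, isolating the plate's effect.
3. Compare growth before claiming a defect. Growth only from defined agar implicates culture history, whereas failure from both suggests a real defect.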